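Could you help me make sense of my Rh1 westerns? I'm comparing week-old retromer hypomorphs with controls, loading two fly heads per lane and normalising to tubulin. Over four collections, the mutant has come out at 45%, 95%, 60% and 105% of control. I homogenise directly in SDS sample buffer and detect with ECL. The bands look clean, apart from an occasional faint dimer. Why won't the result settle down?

I would suspect the measurement first. Rh1 is so abundant that two heads can put it well beyond the linear range of ECL, so a real reduction appears or disappears depending on exposure. Tubulin can saturate too.

Rerun any remaining lysate from all four collections on one gel, beside a twofold control dilution series from two heads down to a sixteenth. Choose a load where both signals halve with each dilution, probably a quarter of a head or less, and use a digital imager or fluorescent secondaries.

If the ratios converge, the blotting was responsible. If they still differ, consider these causes:

- Light history may vary between collections. Retromer recycles internalised Rh1, so the mutant's deficit should grow with light exposure. Standardise shelf position, brightness at the vials, collection hour and food, and match eye colour.
- Extraction may be uneven. Pool ten heads per sample and avoid boiling, which aggregates Rh1. Use room temperature or 37°C for 15 to 30 minutes. A faint dimer alone is unlikely to explain twofold swings.

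Should the scatter persist, compare dark-kept and light-exposed siblings across three independent collections, normalising to a total protein stain. A deficit that appears only in the light would suggest your earlier collections received different doses. Check the rhabdomeres with phalloidin too, since losing them also lowers Rh1. Strong retromer mutants with white eyes can deteriorate within a week of bright days despite dark nights, so dim or shorten the exposure if your hypomorphs show damage.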